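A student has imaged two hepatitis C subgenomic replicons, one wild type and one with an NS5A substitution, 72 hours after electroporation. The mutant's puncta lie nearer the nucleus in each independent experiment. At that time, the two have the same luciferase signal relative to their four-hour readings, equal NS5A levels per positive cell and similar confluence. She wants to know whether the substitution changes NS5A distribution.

An image reflects both a mutation's effect on positioning and any effect of making less viral RNA and protein. When a mutant replicates poorly, separating these requires equally impaired, unrelated mutants. Here replication and protein levels equal wild type, so the second contribution drops out and wild type is already the right control.

She should average punctum-to-nuclear-edge distances per cell, compare the two replicons across experiments, and report the shift as an effect of the substitution. Localization findings vary between labs, so she should recheck before extending it to other systems.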